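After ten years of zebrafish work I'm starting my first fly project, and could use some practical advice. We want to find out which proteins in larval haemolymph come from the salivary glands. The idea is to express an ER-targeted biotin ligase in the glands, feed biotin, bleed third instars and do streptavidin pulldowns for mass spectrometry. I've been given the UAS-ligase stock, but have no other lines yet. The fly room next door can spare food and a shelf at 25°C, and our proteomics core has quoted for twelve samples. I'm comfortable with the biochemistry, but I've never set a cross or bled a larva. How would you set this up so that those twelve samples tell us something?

I'd run three groups of four independent replicates: gland driver with ligase, ligase without a driver, and fat body driver with ligase, all fed biotin. The second defines background and leaky expression. The third helps distinguish gland products from abundant fat body proteins. Save the core's slots until a pilot blot works.

1. Get Sgs3-Gal4, a fat body driver such as Lpp-Gal4, w1118 and UAS-GFP from your neighbours or Bloomington. Sgs3-Gal4 is specific but only active from mid third instar. For earlier secretion, get a GawB-derived hsp70-Gal4, which is active in the glands in all three instars without heat shock. Keep it at 25°C, since 30°C or above can induce it everywhere. fkh-Gal4 is a less clean fallback. Avoid AB1, C147, T155 and 34B, which are listed as gland drivers but probably express elsewhere too, giving you false gland proteins. Check each driver with GFP in whole larvae, including the fat body line, since many also express in glands.

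2. Ask a neighbour to show you virgin collection and check your stocks for balancers. Put about ten virgin ligase females with five driver males per vial, using w1118 males for the control. Transfer them daily to prevent crowding. Larvae wander at about five days.

3. Rear on food containing about 100 µM biotin, assuming the ligase is TurboID.

4. Pick larvae at a consistent stage, such as early wandering, then wash and dry them well, because secreted glue and saliva could be heavily labelled. Tear the posterior cuticle gently into cold PBS with protease inhibitors and a little phenylthiourea to stop melanisation. Don't squeeze, and discard any drop containing a damaged gland.

5. Spin at about 500 g to remove blood cells, clear at full speed and freeze. Expect well under a microlitre per larva, and start with 50 to 100 larvae per replicate, each from separate crosses. Remove free biotin before the pulldown.

6. Run streptavidin blots of glands and haemolymph. You want haemolymph bands absent from the control. If only the glands label, pool more larvae or try the earlier driver.

Prioritise hits with signal peptides and gland expression. Abundant Sgs glue proteins or ER residents should make you suspect gland rupture, so confirm the best candidates by gland-specific knockdown or tagging.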